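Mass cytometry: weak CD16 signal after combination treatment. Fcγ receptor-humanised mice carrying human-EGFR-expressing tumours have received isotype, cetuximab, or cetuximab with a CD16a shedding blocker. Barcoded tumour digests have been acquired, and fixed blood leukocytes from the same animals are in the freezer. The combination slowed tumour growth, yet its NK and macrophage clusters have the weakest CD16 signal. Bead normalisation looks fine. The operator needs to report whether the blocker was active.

Likely cause: The tumour signal reflects more than cleavage. Metal tags, like fluorophores, report the receptor left after synthesis, internalisation and shedding. Receptor engagement and cytokines such as TGF-β may depress intratumoural CD16a even when shedding is blocked, although that explanation is unproven. Reacquiring the digests will not separate these processes.

Remedy: Run the blood and base your report on its NK cells.

1. Confirm that your CD16 clone tolerates the fixation and does not compete with the blocker.
2. Select single CD45⁺CD3⁻NK1.1⁺ cells that were viable at fixation, excluding myeloid cells. Leave CD16 out of gating and clustering.
3. Set positivity with a metal-minus-one control, and calculate 100 × CD16a⁺ NK cells / all NK cells per mouse.
4. Check that cetuximab lowers this value relative to isotype. A higher value with the combination than with cetuximab then supports blockade.

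If still unresolved: Evidence for this tissue difference is limited. Stimulate fresh NK cells with PMA and check that the blocker both preserves surface CD16a and reduces soluble CD16a.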